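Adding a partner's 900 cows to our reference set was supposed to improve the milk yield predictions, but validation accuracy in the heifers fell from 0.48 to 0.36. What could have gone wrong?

The likeliest cause is that the partner's milk records aren't comparable with yours. Differences in units, lactation length, parity adjustment or herd level get read as marker effects, as does mixing raw yields with deregressed proofs. Compare means and variances by source, put both on the same trait definition, fit source and herd-year-season effects, and weight records by their reliability.

Next is a genotype merging error, such as opposite allele coding, different map builds or poor imputation between chips. Plot allele frequencies in their cows against yours, and flipped markers will fall along the opposite diagonal. Realign those, drop ambiguous A/T and C/G markers, and retry using only SNPs directly typed in both sets. Check too that the merge kept each cow's ID attached to the right record.

Third, their cows may be genetically distant or managed very differently, such as housed versus grazing. That usually gives little gain rather than a large loss, but it can hurt if they dominate the reference. A PCA will show genetic separation, and the remedy for either is to treat yield in the two populations as separate, correlated traits.

To separate these quickly, first train on only your own cows, taken from the merged files, with the same heifers and validation records. If 0.48 doesn't come back, the processing changed something. If it does, cross-validate within the partner's cows. Accuracy near zero there suggests bad records or mismatched IDs, while reasonable accuracy points to scaling, allele coding or a real population difference.

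Before investing much time, bootstrap the heifers to get an interval on the difference between the two accuracies, because with only a hundred or so, a drop of 0.12 could be chance. Also check whether 0.48 was flattered by validating against proofs that include your reference cows' records. Keep selecting on the original reference until the combined one matches or beats it.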